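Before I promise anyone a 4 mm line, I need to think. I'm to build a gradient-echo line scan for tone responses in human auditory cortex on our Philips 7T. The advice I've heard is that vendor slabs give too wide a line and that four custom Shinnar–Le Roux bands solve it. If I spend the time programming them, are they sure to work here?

No, but they are my best starting point. Four bands give about 4 mm and largely suppress leakage in motor cortex on a Siemens 7T Terra, and I am changing both region and scanner.

The excess width itself occurs on Philips and Siemens set-ups alike. Closing the vendor gap narrows the line at the cost of its own signal, much of it by 4 mm, going by unquantified scanner experience.

So I'll program inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°) and outer bands 120 mm thick (time-bandwidth product 2.7, 3.8 ms, 120°). The design takes 256 samples, maximum phase, root flipping, and ripples of 0.01% in the passband and 0.1% in the stopband. SAR roughly triples, so I'll budget for a TR above 200 ms.

After shimming and setting transmit voltage locally, I'll compare phase-encoded FLASH with and without saturation for width, leakage and centre signal. I'm looking for roughly 4 mm, and will trim the inner gap if it is broader. Then I'll check SAR and fat, disable phase encoding and give the team the measured width.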